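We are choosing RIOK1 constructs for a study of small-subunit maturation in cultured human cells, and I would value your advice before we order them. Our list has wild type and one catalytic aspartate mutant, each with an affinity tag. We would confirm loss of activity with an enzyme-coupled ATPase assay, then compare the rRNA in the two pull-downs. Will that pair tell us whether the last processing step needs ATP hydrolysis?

Add a binding-deficient construct and change the activity assay. On matured 40S subunits, the aspartate mutant D324A carries density that fits ADP and a phospho-aspartate. If it splits ATP and holds the products, which is the best reading of that density, a coupled assay could wrongly pass it as inactive.

Give all three proteins alpha-labelled ATP under single-turnover conditions, with and without particles. Take timed samples and denature them so that all ADP is counted, measuring free phosphate alongside. More ADP from your mutant than from the binding-deficient protein means that it can split ATP.

In that event, deplete RPS26 to stall wild-type and mutant particles, and try buffer, ATP and non-hydrolysable AMP-PNP, using 1 mM nucleotide for 1 hour at 37°C. Include RPS26 added back with ATP, and calculate mature/(mature + precursor) rRNA. Both nucleotides partly stimulate cleavage. Even if ATP binding to RIOK1 is enough for that stimulation, as the evidence suggests, factor release needs its own measurement.

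Order all three constructs, and count ADP before starting the maturation experiments.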